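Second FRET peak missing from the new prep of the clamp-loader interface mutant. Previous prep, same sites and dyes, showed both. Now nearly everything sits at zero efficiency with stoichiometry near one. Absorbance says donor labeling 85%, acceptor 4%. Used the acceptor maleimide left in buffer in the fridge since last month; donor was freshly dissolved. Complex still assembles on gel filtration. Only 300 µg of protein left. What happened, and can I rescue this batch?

Your acceptor maleimide almost certainly hydrolyzed during its month in buffer. It keeps its color but no longer reacts with cysteine, which explains the 4% labeling and the donor-only population at zero efficiency and stoichiometry near one. The batch is probably rescuable if the acceptor's cysteines are still free.

That depends on how you labeled. If the sites are on separately labeled subunits, the prospects are good. If both dyes competed for two cysteines and 85% means 0.85 donors per protein, roughly half the molecules should have one donor and one free site, which is still useful. If it means 85% of all cysteines, or you capped with NEM or iodoacetamide, little is left to label. Quenching with DTT does no harm.

Test 20 to 30 µg first. Reduce with 1 to 5 mM DTT for 30 minutes on ice, since the cysteines may have oxidized, then desalt thoroughly into degassed, thiol-free buffer at pH 7.0 to 7.5. Immediately add a fivefold excess of new acceptor, freshly dissolved in anhydrous DMSO, keeping the protein around 10 µM or higher if possible and DMSO below 5%. Leave it in the dark for two hours at room temperature, or overnight at 4 °C if the complex is fragile. Quench with DTT and remove free dye with a small spin column, using low-binding tubes to limit losses.

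Check the pilot on the microscope, which uses almost nothing. If bursts return near 0.5 stoichiometry with both FRET peaks, label the rest and recheck assembly. Even 20 to 30% doubly labeled molecules is workable, because you can gate out the donor-only ones. If the acceptor still won't attach, the sites are probably occupied or irreversibly oxidized, and you need a new prep. Meanwhile, a long acquisition may recover enough doubly labeled bursts for a preliminary look.

For next time, store maleimides as dry, single-use aliquots at −20 °C and dissolve them just before use.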